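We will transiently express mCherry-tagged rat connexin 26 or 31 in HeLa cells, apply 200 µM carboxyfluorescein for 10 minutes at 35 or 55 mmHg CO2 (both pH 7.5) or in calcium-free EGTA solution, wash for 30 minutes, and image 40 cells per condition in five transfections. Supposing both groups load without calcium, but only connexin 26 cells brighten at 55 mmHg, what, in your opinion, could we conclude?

The first alternative I would consider is dye entering through HeLa cells' own channels. However, your connexin 31 cells share the host, transfection reagent, mCherry and solutions, so an endogenous CO2 response should brighten them too. Native channels could contribute to loading in EGTA, but HeLa cells express very little connexin and are unlikely to account for robust uptake. Any mCherry-negative cells in your images offer a convenient check.

The solutions also do more than set CO2. Holding pH at 7.5 requires raising bicarbonate from roughly 26 to 41 mM, which binds some calcium. With ordinary millimolar calcium, that would lower the free concentration by perhaps a tenth, far short of the depletion normally used to open hemichannels. CO2 also acidifies the cytoplasm, and carboxyfluorescein is pH sensitive, but acidity dims the dye and tends to close connexins. That shift should also reverse during a common 30-minute wash. Meanwhile, loading in EGTA indicates that both tagged proteins form channels that pass the dye, and that enough dye survives washing to be seen.

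I would conclude that raising CO2 from 35 to 55 mmHg at constant extracellular pH opens connexin 26 hemichannels, while connexin 31 forms functional hemichannels that do not detectably respond to this step. The calcium-free control is what makes that negative result meaningful. Whether CO2 acts directly on connexin 26, and whether connexin 31 responds at other CO2 levels, would need separate experiments.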